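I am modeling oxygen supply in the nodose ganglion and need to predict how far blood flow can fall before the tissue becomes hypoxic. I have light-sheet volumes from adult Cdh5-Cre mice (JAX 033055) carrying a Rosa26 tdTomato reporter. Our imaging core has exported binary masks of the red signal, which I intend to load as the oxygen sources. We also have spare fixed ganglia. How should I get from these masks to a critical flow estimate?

Rebuild the masks first, because they probably include the cells that consume the oxygen. Your driver recombines in nearly all nodose and dorsal root ganglion neurons, most likely leaving a permanent mark of short-lived embryonic promoter activity. Treating those neurons as sources would shrink diffusion distances and make the ganglion seem far too resistant to low flow.

Stain sections of both ganglion types from several untreated adults for NeuN and CD31. Count red neurons as a proportion of all neurons, checking that vessels are bright and reporter-negative littermates are dark. The supporting evidence is narrow, so trust this count for your cross.

Next, image whole ganglia stained for CD31 and segment only the stained tubes. A size filter on tdTomato is insufficient, because axons probably carry it too. Assign these vessels as sources and the surrounding tissue as consuming oxygen. Then lower flow stepwise in the model until tissue oxygen crosses your chosen hypoxia threshold, and report that flow for each animal.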